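What do tiny immune cells have in common with bacteria in a dairy?

Certain cells from mouse tumours carry proton currents so small that electrical leak distorts the voltage at which they seem to reverse direction. Standard requirements for current size and reversal voltage suit sturdier cells, and would probably reject many valid recordings from these.

Listeria innocua strains are identified from the fragments that two enzymes cut from their DNA. Some long-term factory residents yield nothing usable with one enzyme, possibly owing to methylation. A survey that demands both results leaves them out and understates persistence.

In each case, a standard made for ordinary specimens excludes a particular kind of real one before anybody examines it.

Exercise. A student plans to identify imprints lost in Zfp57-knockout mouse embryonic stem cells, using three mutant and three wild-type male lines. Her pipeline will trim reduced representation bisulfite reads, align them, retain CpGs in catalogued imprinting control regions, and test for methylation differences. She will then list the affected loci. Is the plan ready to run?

Solution. Retaining only catalogued positions is her acceptance standard. Imprinted CpGs just outside them correspond to the small cells and uncut strains, although the reason for exclusion differs: annotation edges are approximate, and sequencing is patchy. A split or truncated interval can cost a well-covered locus almost all its signal, so her list may be too short.

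She should change the order and test genome-wide first, requiring at least 20 reads per sample, a 25-point difference and q ≤ 0.01. Next she should plot all covered CpGs, including gaps and 1–2 kb flanks, and merge or extend intervals where roughly 50% wild-type methylation and severe mutant loss continue. Padding everything equally could add nonimprinted DNA. Finally, she should fix the boundaries, average significant and nonsignificant sites alike, and report scores and CpG counts with and without each revision.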